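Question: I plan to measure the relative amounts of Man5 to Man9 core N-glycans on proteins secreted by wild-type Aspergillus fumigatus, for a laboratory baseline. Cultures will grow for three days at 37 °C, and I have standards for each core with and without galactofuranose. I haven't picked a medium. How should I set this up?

Best answer: Most people would warn that galactofuranose shifts the peaks, but your standards cover that.

A defined medium is the usual choice. Simplifying an environment can, however, hide anything made only in response to what you left out. In this fungus, Och1-dependent glycans appear in Sabouraud broth and are undetectable in minimal medium, probably because the gene needs inducing.

That trap requires a product that depends on the missing cue. You want the cores, which the fungus makes readily in minimal medium, where you also avoid foreign glycans.

So use minimal medium. Collect total secreted protein, release the N-glycans, and run them beside your standards. Expect the main peaks mostly to carry one galactofuranose, and report each as a fraction of total core signal.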